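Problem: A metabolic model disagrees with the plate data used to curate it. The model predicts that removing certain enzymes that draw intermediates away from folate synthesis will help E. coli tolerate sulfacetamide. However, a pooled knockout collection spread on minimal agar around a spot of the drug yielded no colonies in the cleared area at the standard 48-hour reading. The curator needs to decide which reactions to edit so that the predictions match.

Action: Leave the reactions alone, because this reading cannot refute the model. Mutants that resist sulfonamides may grow so slowly near the drug that they are invisible at two days, long after the surrounding lawn has appeared. Mark the observations as unresolved. Request new plates incubated for seven days, with parent-only plates kept equally long to show background growth, and compare the model against the deletions identified then. The shortest adequate wait is unknown, but daily colony counts can check it. Even an empty zone at a week does not exclude a small protective effect.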